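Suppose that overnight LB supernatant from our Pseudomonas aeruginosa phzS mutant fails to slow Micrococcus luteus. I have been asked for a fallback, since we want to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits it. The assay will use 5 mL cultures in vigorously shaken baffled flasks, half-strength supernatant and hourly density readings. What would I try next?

Lack of oxygen can abolish this activity, but baffled flasks make that unlikely. The weaker link is that I'd be inferring the contents of a liquid from a genotype. Taking away an enzyme needn't cause its substrate to build up, and if it hasn't, a negative assay says nothing about that substrate.

Here the missing enzyme is PhzS, and such mutants can yield almost no 5MPCA. The reason is unsettled and other labs have mixed results, so I'd first check ours by LC-MS at m/z 239.0815. Otherwise I might call Micrococcus resistant without ever having exposed it.

If the signal is scant, I'll change producer to E. coli K-12 carrying phzA-G, phzM and phzS frameshifted late, at nucleotide 998. It should grow overnight in LB at 30 °C under plasmid selection, provided Micrococcus tolerates the carryover. If not, I'll omit the antibiotic and expect less product. After confirming 5MPCA in the filtrate, I'll add 5 mM dithiothreitol at the last moment to boost activity. I'll test from undiluted downward, beside matched empty-vector filtrate and a titration of dithiothreitol alone.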